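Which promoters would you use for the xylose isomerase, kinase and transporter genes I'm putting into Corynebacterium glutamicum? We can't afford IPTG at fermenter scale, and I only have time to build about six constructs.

I'd use the native constitutive promoters Ptuf (also called Peftu) and Psod, which are well established and need no inducer. Put xylA and xylB in one operon under Ptuf, with xylA first because the isomerase usually limits flux. Express the transporter separately and more gently, since excess membrane protein slows growth.

Your six constructs could cover two enzyme levels and three transporter options:

- Build Ptuf-xylAB and Psod-xylAB without a transporter, because native uptake already supports growth and may be enough.
- Build both with the transporter under the weaker PdapA. The Ptuf version is my best bet.
- Build both with the transporter under the stronger PgapA, to test whether uptake is limiting.

Give each gene its own ribosome binding site, keep those constant, and separate the two units with a terminator. Screen in the format you'll use at scale, preferably integrated, because plasmid rankings may not hold at single copy.

Compare three clones each in CGXII with 20 g/L xylose and in your real feed, measuring product, residual xylose and xylitol. A transporter helps most at low xylose, so follow the cultures to exhaustion.

If all are slow, try the strong synthetic H36 promoter or Xanthomonas campestris xylA. Long, uneven lags can instead mean that a component is too active. This varies by host, so check whether the Psod or transporter-free builds start sooner before raising expression. If you already have a Ptac construct, removing lacI is a quick way to make it constitutive.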